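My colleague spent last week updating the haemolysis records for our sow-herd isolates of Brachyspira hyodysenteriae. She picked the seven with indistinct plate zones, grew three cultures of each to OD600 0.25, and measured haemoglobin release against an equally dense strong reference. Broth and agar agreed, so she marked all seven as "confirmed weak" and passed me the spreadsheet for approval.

Confirming plate scores at one matched density can overcall weakness, because certain strains reach full activity only as cultures thicken. These entries should read "unresolved" for now. She should repeat the assay at OD600 0.25 and 0.55, with strong and weak controls at each, beginning with any isolates outside the usual weak lineage. Only those clearly below the strong reference both times qualify as weak. Any that draw level are strong in capacity and need a density-dependent flag. The later value is unvalidated, so activity that is still increasing warrants another harvest.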